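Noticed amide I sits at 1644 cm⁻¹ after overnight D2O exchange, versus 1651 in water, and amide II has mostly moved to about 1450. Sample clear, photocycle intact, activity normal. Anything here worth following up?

No, that is what a healthy protein normally does in D2O. Amide I is mainly a carbonyl stretch, so deuterating the backbone lowers it only slightly, typically by 5 to 10 cm⁻¹, and your 7 cm⁻¹ fits well. Amide II involves much more NH bending, which is why it drops by about 100 cm⁻¹ to around 1450. With a clear sample, an intact photocycle and normal activity, there is no reason to suspect a structural problem.

Whatever remains near 1550 is usually a mixture of protected amides in the folded core and side-chain carboxylate absorption, so you needn't push the exchange until it disappears. HOD also absorbs near 1460, so if you ever want an exchanged fraction, use the loss of the original amide II band, normalised to amide I.

For further measurements, keep the exchange time and temperature consistent between samples, and keep the cell sealed because D2O readily picks up atmospheric moisture. Subtract a matched D2O buffer, ideally the filtrate from your last concentration step. When matching conditions to water, remember that pD is conventionally the pH meter reading plus 0.4. Photocycle steps involving proton transfer can also run slower in D2O, so compare kinetics in the same solvent.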